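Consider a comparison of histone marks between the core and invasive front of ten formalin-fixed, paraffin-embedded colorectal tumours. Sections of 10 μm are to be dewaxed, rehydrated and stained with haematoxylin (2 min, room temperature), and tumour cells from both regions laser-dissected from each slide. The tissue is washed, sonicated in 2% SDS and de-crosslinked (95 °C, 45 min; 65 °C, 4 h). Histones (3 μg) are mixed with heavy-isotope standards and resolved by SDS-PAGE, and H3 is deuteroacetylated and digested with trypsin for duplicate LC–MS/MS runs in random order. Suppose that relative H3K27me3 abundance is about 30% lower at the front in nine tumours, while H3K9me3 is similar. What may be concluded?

The measurement is the share of an H3 peptide carrying a given modification, referenced to heavy standards, so an artefact would have to alter that share differently in the two regions. Haematoxylin binds chromatin and could conceivably affect recovery or digestion. However, two minutes of staining will not remove a stable lysine trimethyl group, and washing, SDS extraction and electrophoresis remove most of the dye. Both regions also share a slide, making a consistent 30% staining bias implausible.

Another modification could be mistaken for K27me3, since acetylation has nearly the same mass and methyl groups can also sit on K36 in the same peptide. Deuteroacetylation helps distinguish these forms, and accurate mass, retention time and fragmentation normally settle the assignment. Without a real difference, the front and core should give similar standardised ratios.

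The front may also carry more stromal and immune cells, but you are dissecting tumour cells specifically. Even contaminants with no K27me3 would need to supply roughly 30% of the front's H3, against a pure core, to explain the result. That is well beyond what careful dissection should admit.

You could therefore conclude that relative H3K27me3 is lower in tumour cells at the invasive front in nine of these ten tumours. Similar H3K9me3 argues against a general loss of trimethylated histone. This is a regional association in bulk abundance, which does not identify the affected genes or show that the decrease causes invasion.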